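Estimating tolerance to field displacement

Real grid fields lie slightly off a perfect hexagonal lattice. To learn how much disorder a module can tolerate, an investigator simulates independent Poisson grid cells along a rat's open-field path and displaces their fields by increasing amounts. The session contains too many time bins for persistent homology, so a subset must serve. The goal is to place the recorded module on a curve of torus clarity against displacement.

That placement depends on which bins are kept. Recordings show their torus in the most active vectors and largely lose it in random ones, whereas non-oscillating Poisson populations fare better with random ones. A single shared rule can therefore make a sampling effect look like spatial disorder.

Construct every curve twice, using equally many top-activity and random movement vectors, and score the recording both ways. Include control simulations whose rates share one multiplier, a rectified cosine sum with mean one at the recorded spectral peaks. These should respond to selection as the recording does.

After identical processing, score H1 and H2 separately as Γ = 1 − d(B/u(B), R/u(R)). Here B is the barcode, d is bottleneck distance, and u is the largest difference in births or deaths between bars. To build R from B, keep the two longest H1 bars and longest H2 bar, shrink the others to their dimension's minimum length, and extend the second H1 bar to match the first.

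Repeat about 20 times. Evidence on the reversal's magnitude is limited, so report the tolerance estimated under each rule, including any change in ranking.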